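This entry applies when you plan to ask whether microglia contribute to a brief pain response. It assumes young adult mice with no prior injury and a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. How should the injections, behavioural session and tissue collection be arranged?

1. Inject tamoxifen intraperitoneally four times at 150 mg/kg, 48 hours apart, then wait at least three weeks. This lets blood monocytes be replaced.
2. Try two 50 µg/kg toxin doses, 48 hours apart. Assume dorsal root ganglion (DRG) macrophages are affected, because toxin can deplete them despite the wait.
3. Book testing for day 3 after the last dose, with toxin-only controls. Earlier testing risks mixing two losses, whereas by then DRG numbers can have recovered with spinal microglia still scarce. Cell counts support this choice, but its behavioural benefit is unproven.
4. Pilot days 2 and 3, since regimens may differ. Stain dorsal horn and lumbar DRG for Iba1 and paw skin for F4/80. Sample later if peripheral counts remain below control levels.
5. Repeat these stains in tested mice, because a selectively reduced second formalin phase can also follow macrophage loss.
6. Credit microglia only when they are depleted and peripheral counts are normal. Failing that, report the combined loss.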